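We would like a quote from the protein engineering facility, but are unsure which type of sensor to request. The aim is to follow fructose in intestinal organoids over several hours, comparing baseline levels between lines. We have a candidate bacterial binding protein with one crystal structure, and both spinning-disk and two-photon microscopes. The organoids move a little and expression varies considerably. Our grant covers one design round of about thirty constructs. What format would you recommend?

I would request a ratiometric FRET sensor, with your binding protein between a cyan donor and a yellow acceptor, such as mTurquoise2 and mCitrine. The ratio largely cancels expression differences and modest movement, which is essential for comparing baselines. FRET designs are also more likely to give a usable response within thirty constructs. Single fluorescent protein sensors can give much larger signals, but often require screening hundreds of variants.

Ask for about sixteen terminal fusions, crossing four donors with four acceptors (the native form and three circular permutants of each), since the best pairing is hard to predict. Do this even if the termini sit together in your structure. Such fusions can still respond, probably because closure rotates the fluorophores, whereas inserting both into the most mobile loops risks disturbing folding or closure. Success is not guaranteed, so include about four constructs with one fluorophore inserted into a surface loop away from the pocket. Use six more to vary linker lengths on the best pair. Reserve three or four for affinity variants and a nonbinding version of the winner, which will reveal differences between lines unrelated to fructose. A ratio change of 20 to 30% in vitro, in either direction, is a reasonable minimum target.

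Before committing, confirm that the protein binds fructose, and have glucose and fructose-1-phosphate tested as competitors. Repeat this on the finished sensor, since fusion can alter selectivity. Affinity needs to be near the intracellular concentration, because a saturated sensor will make every line look identical. Bacterial binding proteins often bind at low micromolar levels, whereas fructose-fed cells may go far higher, so you may need to weaken it. The quote should include titrations at 37 °C, a pH series and a mammalian cell test.

Use the spinning disk first, with excitation near 445 nm and both emissions collected simultaneously if possible, taking a small stack every two to five minutes. Two-photon excitation around 850 nm is better for thick organoids. Compare lines at matched depth, since scattering alters the ratio, and finish each run with washout and saturating fructose, permeabilising gently if needed, to estimate the range.

If your two-photon has lifetime detection, read the same sensor by donor lifetime, which is more robust for baseline comparisons. I would choose a single fluorescent protein sensor with a red reference only if the facility can include library screening within your budget.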